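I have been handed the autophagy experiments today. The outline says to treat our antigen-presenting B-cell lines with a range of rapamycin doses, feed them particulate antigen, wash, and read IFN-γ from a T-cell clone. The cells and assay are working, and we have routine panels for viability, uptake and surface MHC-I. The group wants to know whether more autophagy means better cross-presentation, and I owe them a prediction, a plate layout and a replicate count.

My prediction should be a net drop. Rapamycin can weaken the response to washed B cells even when they carry minimal peptide, so a particle-only layout would confuse processing with general suppression. Our routine panels could look fine throughout. Support for this comes from a narrow setting, so I will pilot it in our lines.

Every dose and vehicle therefore gets both particles and peptide. I need comparable, subsaturating responses first, or surplus peptide could mask the drop. Each run gives me R, the drug-to-vehicle IFN-γ ratio, for each antigen, and D = ln(R particles) − ln(R peptide). Suppression cancels from D if it scales the arms equally. I will discuss processing only if D departs from zero and uptake does not account for it.

For 80% power at two-sided α = 0.05, I need about 8(s/d)² + 2 independent runs, where d is my target log effect and s is its standard deviation across pilot runs. I will size the net drop on ln(R) and the processing question on D.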